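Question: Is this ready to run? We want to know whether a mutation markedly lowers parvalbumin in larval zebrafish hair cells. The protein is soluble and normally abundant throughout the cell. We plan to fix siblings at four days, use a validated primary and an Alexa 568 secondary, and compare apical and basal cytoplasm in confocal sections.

Best answer: Whenever genotypes are compared region by region, ask whether one region normally holds too little protein to register. If so, a loss there is invisible. Cdh23 in these cells is an example: a conjugated secondary lights up the bundles but leaves even wild-type cell bodies dark, and showing that pool requires biotinylated secondary, avidin-biotin-peroxidase and tyramide.

That failure needs a scarce pool, and you aren't measuring one. Both of your regions start with plenty of protein, so a marked decrease will appear as dimming. Run it with the Alexa secondary, whose roughly linear response suits the comparison. Process the siblings together, and image them at identical, unsaturated settings.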